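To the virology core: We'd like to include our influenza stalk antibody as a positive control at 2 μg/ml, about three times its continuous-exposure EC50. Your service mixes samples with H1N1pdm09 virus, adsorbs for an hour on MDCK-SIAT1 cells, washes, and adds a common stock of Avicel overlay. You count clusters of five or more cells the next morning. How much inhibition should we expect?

Your dose comes from an assay in which the inhibitor stays, and ours takes it away partway through. When an endpoint takes several stages to form, a dose that works across all of them may fail if limited to the first.

Our shared overlay would leave spread between cells unchallenged. Your control could fall well short of 50% inhibition, and we might reject good plates.

A stalk antibody can rely chiefly on being in the overlay to suppress multicellular foci. Removal can shift its EC50 up about tenfold even where preincubation is unnecessary, although that is known for just one antibody. Please send enough for us to make a separate 0.5% Avicel overlay at a final 2 μg/ml. We'll pilot it in triplicate, keeping the preincubation, and it should remove well over half the foci. Any stalk antibodies among your samples should go into their own overlays too.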